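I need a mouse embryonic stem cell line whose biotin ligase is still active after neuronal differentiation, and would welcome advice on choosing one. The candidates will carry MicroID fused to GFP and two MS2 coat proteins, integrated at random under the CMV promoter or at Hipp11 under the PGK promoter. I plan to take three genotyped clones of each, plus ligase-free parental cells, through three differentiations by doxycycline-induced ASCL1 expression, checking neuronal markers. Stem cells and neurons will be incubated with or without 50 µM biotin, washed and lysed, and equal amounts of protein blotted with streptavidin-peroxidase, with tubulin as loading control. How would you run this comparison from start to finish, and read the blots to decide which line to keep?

I notice that promoter and integration site change together, so I couldn't attribute a difference to either alone. That doesn't affect choosing a working line, however, and the ligase is identical throughout.

I also wonder whether background could mimic activity. Endogenous biotinylated carboxylases give strong bands near 75 and 130 kDa and above 220 kDa, but parental lanes identify them. Biotin in neuronal medium may cause some labelling without supplementation, which the parental comparison also reveals.

I would expand the genotyped clones, differentiate them alongside parental cells three times, and confirm comparable neuronal markers with few undifferentiated cells remaining. I would give both stages the same biotin pulse, starting with a few hours, then wash, lyse and blot equal protein, blocking with BSA and keeping exposures unsaturated. I would quantify the extra bands and smear above matched parental lanes, comparing clones within each stage because tubulin can change with differentiation.

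Keep the clone that differentiates well and shows strong, biotin-enhanced labelling in neurons in all three runs, with GFP visible in the neurons themselves. Labelling confined to stem cells disqualifies a clone. I expect a Hipp11-PGK clone to win, since randomly integrated CMV constructs are prone to silencing.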